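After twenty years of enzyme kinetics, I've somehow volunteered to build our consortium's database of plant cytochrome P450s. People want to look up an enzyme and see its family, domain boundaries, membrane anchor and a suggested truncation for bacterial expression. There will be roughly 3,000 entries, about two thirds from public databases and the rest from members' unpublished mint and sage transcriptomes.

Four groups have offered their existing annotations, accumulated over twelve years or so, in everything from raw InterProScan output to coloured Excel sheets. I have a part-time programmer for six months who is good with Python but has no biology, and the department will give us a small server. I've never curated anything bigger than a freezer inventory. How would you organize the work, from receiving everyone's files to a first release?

I'd collect everyone's sequences and recompute all the annotations through one pipeline. Twelve years of mixed files will reflect different tools and gene models, and a blank anchor column could mean either absent or never tested. Around 2013, online InterProScan could omit helices for sequences identical to UniProt entries, probably because it returned stored matches that excluded licensed predictors. That could make public P450s look soluble beside your unpublished ones, so mark old blanks as undetermined until retested. Keep the old annotations as a cross-check and for their irreplaceable experimental results.

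Spend the first month on intake. Archive the originals untouched, and request protein FASTA files plus one template covering species, source, accession, experimental evidence and permission to release. Assign permanent identifiers, version the sequences, merge duplicates within species, and flag likely fragments, such as those under 450 residues or missing the haem-binding cysteine. Ask what the Excel colours mean while someone still remembers.

In months two and three, have the programmer build the pipeline around InterProScan for domains, with DeepTMHMM, SignalP and TargetP run directly, recording versions and dates. Your InterProScan version may be unaffected, but before using its helix calls, submit a known anchored UniProt P450 unchanged and with one conservative substitution mid-sequence. If only the altered copy shows a helix, disable precalculated lookup. Meanwhile, you choose 50 well-characterized P450s to test the pipeline against. Assign provisional families by comparison with named P450s, using roughly 40% identity for family and 55% for subfamily, and ask David Nelson about official names. Expect some anchors to be miscalled as signal peptides, and treat plastid enzymes, including many CYP74s, separately.

Use month four for truncations. A sensible default removes the N-terminal helix while preserving the proline-rich hinge and usually the basic residues before it. Offer an N-terminal replacement as an alternative, compare your suggestions with published constructs, and label each as predicted or tested. Review only the flagged entries and a random 5% yourself.

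Month five is for the website. SQLite with Datasette is ample, while Django is better if members must edit records. Keep unpublished sequences behind a login and back up off the server.

Reserve month six for testing by all four groups, then freeze a numbered release. Before the programmer leaves, rebuild the whole database yourself from their instructions, because you'll be the one making release two.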